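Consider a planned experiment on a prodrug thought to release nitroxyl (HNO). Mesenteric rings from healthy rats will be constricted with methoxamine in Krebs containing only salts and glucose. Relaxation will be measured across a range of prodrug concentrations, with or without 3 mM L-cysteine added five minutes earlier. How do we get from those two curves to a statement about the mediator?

Most people would compare the curves and read no difference as no HNO. But scavenging changes a curve only if HNO contributes and the scavenger works. Without a chelator, cysteine fails against the HNO donor Angeli's salt in healthy rat mesenteric arteries, although it succeeds in diabetic ones or with EDTA. Overlap alone is therefore inconclusive.

Effective scavenging leaves less HNO per dose, lowering potency or the attainable maximum. Either change supports HNO, without proving it, since cysteine also inhibits sulfide donors.

It follows that you should include EDTA and confirm that cysteine inhibits Angeli's salt in matched rings before interpreting overlap.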